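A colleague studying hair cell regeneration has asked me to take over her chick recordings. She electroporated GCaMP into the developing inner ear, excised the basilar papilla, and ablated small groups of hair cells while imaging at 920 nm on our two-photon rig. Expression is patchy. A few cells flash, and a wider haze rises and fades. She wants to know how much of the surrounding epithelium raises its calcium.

The crisp flashes are probably real, but I need to know whether the haze requires GCaMP at all. Mouse cochlear epithelium can brighten after injury without indicator, perhaps because shrinking supporting cells change its optics. That brightening runs for about a minute and is reduced by PPADS, just as a calcium response would be. The evidence is narrow and may not extend to birds, so I will test it.

My priority is to lesion papillae that were electroporated without the indicator. I will hold age, position along the organ, depth, laser power, gain and lesion size constant. I want several embryos, because I could easily miss an intermittent signal in one.

I will stain her tissue for GFP, then use standard-deviation projections to draw separate regions around expressing cells and hazy patches. Her patchy expression helps, because it gives me non-expressing neighbours too.

For each trace, I will subtract a quiet background region and average the 30 seconds before ablation for F₀. Then I will compute ΔF = F − F₀ and ΔF/F₀, counting rises that pass three baseline standard deviations and fall again. I must compare groups in ΔF as well, or the controls' tiny F₀ will mislead me.

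To measure the haze, I will fix a brightness threshold from our noise, count pixels above it, subtract the preceding 30-second running mean and integrate the positive deflections. The deflection just after ablation stays out, and regional traces will cover that period.

If we use PPADS, I will compare fresh sites before and during treatment within each papilla, in both groups, with untreated pairs to check order. The drop must be larger with GCaMP.

Finally, I will inspect cells individually, since staggered flashes can average into something resembling haze. I will count only responses that respect expressing cells' borders and clearly exceed the controls. Everything else gets reported as fluorescence.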